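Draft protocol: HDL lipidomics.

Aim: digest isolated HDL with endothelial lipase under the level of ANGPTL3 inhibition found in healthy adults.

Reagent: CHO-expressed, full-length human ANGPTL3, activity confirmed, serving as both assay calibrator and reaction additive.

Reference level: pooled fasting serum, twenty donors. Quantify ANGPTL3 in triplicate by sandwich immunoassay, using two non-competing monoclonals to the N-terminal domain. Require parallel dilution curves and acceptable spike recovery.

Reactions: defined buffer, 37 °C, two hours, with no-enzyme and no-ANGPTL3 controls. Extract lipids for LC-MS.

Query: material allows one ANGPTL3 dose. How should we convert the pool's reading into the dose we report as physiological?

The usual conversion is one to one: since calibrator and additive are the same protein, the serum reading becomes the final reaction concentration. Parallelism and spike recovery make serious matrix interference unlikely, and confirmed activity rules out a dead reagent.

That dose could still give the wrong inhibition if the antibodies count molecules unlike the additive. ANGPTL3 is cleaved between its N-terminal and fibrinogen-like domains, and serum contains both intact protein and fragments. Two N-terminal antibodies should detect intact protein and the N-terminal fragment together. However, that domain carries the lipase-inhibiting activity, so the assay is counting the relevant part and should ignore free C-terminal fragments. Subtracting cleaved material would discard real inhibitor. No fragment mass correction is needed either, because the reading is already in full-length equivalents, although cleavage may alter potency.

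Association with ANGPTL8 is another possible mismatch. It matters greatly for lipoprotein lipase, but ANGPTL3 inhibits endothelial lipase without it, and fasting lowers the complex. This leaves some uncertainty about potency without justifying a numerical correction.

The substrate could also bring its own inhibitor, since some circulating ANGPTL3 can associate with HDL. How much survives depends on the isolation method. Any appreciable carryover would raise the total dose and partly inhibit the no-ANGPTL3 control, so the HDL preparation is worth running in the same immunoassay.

One assumption remains untested: that an intact chain in serum is equivalent to an intact chain from CHO cells. ANGPTL3 forms oligomers, and two non-competing antibodies will detect it assembled or unassembled. Parallelism and recovery of the calibrator would pass either way.

Nothing in the protocol reveals whether the two sources differ, but the limited experimental evidence available indicates that they do. Cell-expressed protein is mostly active trimer, while serum holds mainly full-length monomer, which appears unable to inhibit endothelial lipase. That inactivity is inferred from mutants in vitro. The pool's reading is likely to exceed its trimer content more than twofold, so direct matching would overdose the only inhibited condition.

No fixed conversion factor is secure enough, so the pool needs a trimer measurement. Split one N-terminal monoclonal into a biotinylated capture portion and a labelled detection portion. A captured monomer then has no free epitope and gives no signal. Calibrate against the CHO protein, with its trimer content established by blue native PAGE. Check selectivity by size exclusion of serum spiked separately with wild type and the monomeric L124A mutant. Only wild type should appreciably raise the trimer peak.

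Add recombinant trimer at the pool's measured trimer concentration. Report the dose as matched to fasting serum trimeric ANGPTL3, with the higher total reading alongside it.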